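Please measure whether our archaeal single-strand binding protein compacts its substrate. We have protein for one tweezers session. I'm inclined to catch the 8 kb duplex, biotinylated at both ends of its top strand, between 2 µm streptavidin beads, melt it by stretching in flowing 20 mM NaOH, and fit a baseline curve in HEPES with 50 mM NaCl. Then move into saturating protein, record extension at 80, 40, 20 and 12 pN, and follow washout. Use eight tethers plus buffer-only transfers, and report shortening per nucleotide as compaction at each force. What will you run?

A shorter tether in the protein channel need not mean that the protein compacted it. Duplex is shorter than single-stranded DNA at these forces, wherever it remains stable, so reannealing could imitate the result. However, only the top strand is anchored, and flowing NaOH should carry its partner away. Incomplete melting would show in my baseline curve. Hairpins could also shorten the strand, but in 50 mM NaCl without magnesium I expect few to survive at 12 pN and essentially none at 20 pN or above.

A force offset between channels is another candidate. I estimate that a 1 pN error would shift extension by about 90 nm at 12 pN, but only about 15 nm at 40 pN. The buffer-only transfers measure that artefact along with drift. Protein coating the beads should contribute only nanometres, whereas shortening of just 0.02 nm per nucleotide gives 160 nm over this substrate. Recovery during washout would further support binding, although a tight binder may simply stay on.

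The protein could also change the strand's flexibility. That matters most at low force, while a reduced contour length should persist at higher forces as long as protein remains bound. My four forces give some purchase on this, and reporting shortening at each force does not commit me to a wrapping mechanism. I may lose tethers at 80 pN, but replacing them costs mostly time, and starting high limits the chance of trapping loops before the first reading.

I'll run it as planned, with eight tethers, their own baselines, the four descending forces, washout and buffer-only transfers, and report shortening per nucleotide at each force.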